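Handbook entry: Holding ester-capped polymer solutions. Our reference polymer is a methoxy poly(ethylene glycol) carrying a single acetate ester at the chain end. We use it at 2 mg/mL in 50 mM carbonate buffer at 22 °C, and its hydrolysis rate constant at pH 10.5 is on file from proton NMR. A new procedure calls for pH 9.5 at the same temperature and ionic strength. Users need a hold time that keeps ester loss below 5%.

Ester hydrolysis in alkali follows hydroxide concentration unless the ester's surroundings interfere. Polymers of 2-(dimethylamino)ethyl acrylate depart from this rule and also slow with time, probably because of neighbouring amines and accumulating carboxylates.

1. Use ordinary first-order kinetics here, because each chain has one isolated ester and no amino groups.
2. Divide the filed rate constant by ten to obtain k, because hydroxide falls tenfold and still drives the reaction.
3. Set the hold time to 0.051/k for fresh material, because −ln(0.95) is 0.051 and one rate applies throughout.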